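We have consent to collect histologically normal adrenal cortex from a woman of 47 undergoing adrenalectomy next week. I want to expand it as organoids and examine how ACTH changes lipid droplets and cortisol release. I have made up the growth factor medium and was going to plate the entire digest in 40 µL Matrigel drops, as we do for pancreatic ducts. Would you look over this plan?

Plate her cells in suspension instead. Adult adrenocortical cells build organoids by self-assembly, and gel probably restricts that. In Matrigel they tend to grow attached, and passaging loses most of them.

Put about 30,000 cells, in medium alone, into each well of a low-adhesion 24-well plate. Retain the floating clusters when feeding every third day. Collect your experimental material by passage three, as growth slows sharply afterwards.

This rests on limited experience, so if you want a matrix, risk only a spare aliquot and compare recovery after splitting.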